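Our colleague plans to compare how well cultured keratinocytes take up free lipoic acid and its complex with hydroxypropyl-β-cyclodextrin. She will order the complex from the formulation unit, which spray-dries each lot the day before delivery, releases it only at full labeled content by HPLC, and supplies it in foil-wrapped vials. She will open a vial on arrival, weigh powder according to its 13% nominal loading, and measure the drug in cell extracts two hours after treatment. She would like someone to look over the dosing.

The dosing is sound. Nominal loading becomes a concern when these two ingredients are ball-milled together. An equimolar mixture milled at 30 Hz for 10 to 20 minutes can come out roughly a third short of drug, while its calorimetry, diffraction and infrared results resemble those of a good complex. Anyone weighing that powder by its recipe would underdose.

Her material is spray-dried, a route that preserves essentially all the lipoic acid. It will also be fresh, shielded from light and confirmed at full content before it reaches her. The figure on the label therefore describes what she will be weighing, and applying a correction borrowed from milled powder would make her doses too high.

She should divide the mass of lipoic acid she needs by 0.13, so that 10 mg of powder supplies 1.3 mg of drug, and give the comparison wells the same amount of free lipoic acid. The foil should stay on between weighings, since the complex is still sensitive to light. The experiment can go ahead as written.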